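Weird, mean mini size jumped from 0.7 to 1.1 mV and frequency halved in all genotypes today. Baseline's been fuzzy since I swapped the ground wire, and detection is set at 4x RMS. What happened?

Your detector is almost certainly missing the small minis. The new ground raised the noise, which raised your 4x RMS threshold, so only the larger events are being counted. That increases the mean and lowers the frequency in every genotype at once.

To confirm it, compare today's baseline RMS and amplitude histogram with an older recording. A rise from 0.08 to 0.2 mV RMS, for example, would move the cutoff from about 0.3 to 0.8 mV. Then reanalyse the old file with today's threshold in millivolts. If you get about 1.1 mV and half the frequency, you have your explanation.

To fix the noise, work through these in order:

- Check that the new wire is properly chlorided, since bare or patchy silver makes a noisy reference. Sand it, clean it with ethanol and bleach it for 15 to 30 minutes, or use a silver/silver chloride pellet.
- Make sure the coated part is well submerged, the solder joint is dry and the connection to the headstage is tight. Clean off any salt crust.
- If the fuzz is regular at 50 or 60 Hz, look for a ground loop or a shield lead knocked loose during the swap, and return everything to one grounding point.
- If it persists, try a fresh microelectrode and then the model cell. A quiet model cell points to the bath, electrodes or perfusion, while a noisy one points to the electronics or cabling.

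Don't just lower the threshold on today's files, because you'll start counting noise as events. Low-pass filtering at around 500 Hz and template matching may recover some minis, but treat comparison files identically. Otherwise, exclude today's mini measurements and any quantal contents calculated from them, which will be too low. Large evoked responses should still be usable if resting potentials were stable.

From now on, log RMS for each cell and set a noise limit for accepting recordings.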